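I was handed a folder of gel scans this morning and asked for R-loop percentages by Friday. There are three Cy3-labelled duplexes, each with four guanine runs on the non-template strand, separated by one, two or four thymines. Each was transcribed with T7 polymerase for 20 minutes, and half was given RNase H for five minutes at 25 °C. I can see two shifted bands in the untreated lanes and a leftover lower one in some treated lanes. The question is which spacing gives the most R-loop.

I could subtract treated from untreated, but that assumes the leftover isn't R-loop. These displaced strands can form G-quadruplexes, and R-loops containing them can outlast mild digestion. I would probably shortchange the single-thymine construct most and might pick the wrong winner.

So I'll use the untreated lanes, scanned with direct Cy3 excitation, and take 100 × (lower shift + upper shift) / all DNA in the lane. I'll also list each band, noting the 20-minute transcription.

First I need another gel to justify counting them. Swapping GTP for 1 mM ITP plus 4 mM GMP should prevent both shifts, while 7-deaza-GTP plus GMP should prevent just the upper. I also want folded DNA without RNA, cooled from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. If my leftover runs with that marker or appears with ITP, I'll hold it out until I've tested it for labelled RNA.

Reports of this resistance are mixed, so I'll follow our enzyme over time at 25 °C and 37 °C, with the marker alongside.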